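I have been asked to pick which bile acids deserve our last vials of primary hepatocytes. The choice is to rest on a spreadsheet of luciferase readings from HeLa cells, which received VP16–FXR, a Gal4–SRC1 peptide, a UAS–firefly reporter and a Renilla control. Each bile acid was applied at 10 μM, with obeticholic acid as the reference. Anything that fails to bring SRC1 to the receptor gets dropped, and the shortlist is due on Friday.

I see no RXR among those plasmids. Gal4 handles DNA binding, but FXR can still need its partner to recruit coactivators, so I could discard real, weaker agonists even if obeticholic acid responds. Before shortlisting, I will run vehicle, obeticholic acid and chenodeoxycholic acid with and without unfused RXRα, titrating around 5 ng per 96-well transfection and balancing DNA with empty vector. I will divide each firefly/Renilla ratio by its own mix's vehicle ratio, then retest the panel at the lowest RXR dose that responds clearly and reproducibly.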